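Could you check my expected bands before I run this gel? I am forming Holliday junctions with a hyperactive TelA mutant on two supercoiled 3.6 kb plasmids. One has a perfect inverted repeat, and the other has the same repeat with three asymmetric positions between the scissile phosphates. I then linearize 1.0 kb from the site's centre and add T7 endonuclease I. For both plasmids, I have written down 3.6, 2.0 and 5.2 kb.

Add 2.6 and 1.0 kb at the top of your list. Your sizes assume that two strands are cut and the arms stay paired. At the perfect repeat, expect mostly separate arms, consistent with cuts in all four strands, even after a brief digest. Your three bands will probably be secondary, with 2.0 and 5.2 kb indicating joined like arms.

For the asymmetric centre, keep both outcomes open. The same three-position site can give clear two-arm products or mainly single arms. The reason is unknown, although the mutant or digest conditions may matter.

Purify each slow species from both plasmids, which also removes substrate that would obscure 3.6 kb. Digest them side by side with identical DNA amounts, enzyme dose, time and temperature. Include junctions without nuclease, since TelA's ordinary resolution products are also arm-length, and digest each unreacted linear plasmid to check for cutting at the site.

With clean controls, single arms support a junction but reveal nothing about orientation. For that, try less nuclease over a time course. These expectations come from one lab's qualitative gels, and overdigestion has not been ruled out.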